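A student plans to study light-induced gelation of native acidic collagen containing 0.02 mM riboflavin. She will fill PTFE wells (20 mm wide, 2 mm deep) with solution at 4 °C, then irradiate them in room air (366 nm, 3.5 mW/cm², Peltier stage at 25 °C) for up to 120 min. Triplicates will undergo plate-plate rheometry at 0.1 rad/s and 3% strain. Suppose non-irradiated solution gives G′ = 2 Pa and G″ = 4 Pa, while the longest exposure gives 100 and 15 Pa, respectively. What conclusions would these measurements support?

The obvious reading is that irradiation turns a viscoelastic liquid into a soft gel. Without irradiation, G″ exceeds G′ and the loss tangent, G″/G′, is 2, so viscous flow dominates. After 120 min, G′ has risen fiftyfold and the loss tangent is 0.15, so the response is mainly elastic. Seeing this at 0.1 rad/s means the structure bears stress over at least ten seconds or so, long enough for the starting solution to relax substantially.

That reading would be undone if two hours in an open well could produce the same change without any photochemistry. Drying is the main candidate, because the layer is only 2 mm deep. In ordinary room air, water evaporates at roughly 0.1 mm per hour, suggesting a loss of about 10%, or perhaps 20% with some draught. Even if G′ rose with the cube of concentration, this would at most about double it, to 4 Pa. It would fall far short of 100 Pa.

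Temperature offers no better explanation. The lamp delivers only about 11 mW to each well, so on the Peltier stage the sample should stay within roughly a degree of 25 °C, well below denaturation. Warming from 4 °C can make neutralised collagen gel by forming fibrils, but this solution is acidic, and charge repulsion keeps the molecules dispersed.

The straightforward interpretation therefore holds. Given consistent triplicates, the measurements support light-induced formation of a soft, predominantly elastic collagen gel with a storage modulus of about 100 Pa under these test conditions. Rheometry does not identify the bonds formed, but the change is what riboflavin-sensitised crosslinking would be expected to produce.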